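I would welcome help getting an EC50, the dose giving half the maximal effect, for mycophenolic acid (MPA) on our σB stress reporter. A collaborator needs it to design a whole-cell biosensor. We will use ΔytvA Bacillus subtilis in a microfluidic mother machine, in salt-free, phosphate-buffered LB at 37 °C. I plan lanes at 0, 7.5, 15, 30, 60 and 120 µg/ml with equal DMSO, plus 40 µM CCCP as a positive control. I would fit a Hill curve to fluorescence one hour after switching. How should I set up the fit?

Your one-hour reading comes well before the MPA response is complete. At 60 µg/ml, in your strain and device, the reporter takes about three hours to reach half-maximum and then stays elevated. CCCP rises roughly ten times faster, so a bright control would give false reassurance. Your EC50 would mix response speed with response size.

Get the amplitudes right before fitting. Measure the tubing delay with dye, then image every lane at 10-minute intervals for at least 10 hours from arrival. Your other doses need not share the timing or shape seen at 60 µg/ml, so inspect each curve and keep filming any that still climb.

Record elongation and a constitutive reporter, and correct for reduced dilution wherever growth slows. Otherwise growth inhibition could pass for dose-dependent induction.

Score CCCP at its transient peak. Score each sustained MPA response on its own plateau, and report any dose that only pulses separately. Subtract time-matched DMSO, then fit the plateau values to response = top × doseⁿ/(EC50ⁿ + doseⁿ).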